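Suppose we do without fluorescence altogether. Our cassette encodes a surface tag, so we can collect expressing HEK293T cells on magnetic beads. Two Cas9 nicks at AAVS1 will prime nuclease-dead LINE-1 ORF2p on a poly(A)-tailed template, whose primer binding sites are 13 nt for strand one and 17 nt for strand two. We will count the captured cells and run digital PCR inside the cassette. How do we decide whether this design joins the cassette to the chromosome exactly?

Neither instrument reads the joins. With sites this short, expect about half the reads at the first-strand join to contain indels, even among expressing cells. The opposite join is almost spotless, so checking only there would fool you. Make both sites 30 nt, and you get around four good first-strand reads in five, with much the same yield. Stretch to 50 and yield drops. Those figures describe a 1.1 kb cassette with stably expressed nickase, and loci differ. So we order 30 and 30, and sequence both joins separately at every target.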